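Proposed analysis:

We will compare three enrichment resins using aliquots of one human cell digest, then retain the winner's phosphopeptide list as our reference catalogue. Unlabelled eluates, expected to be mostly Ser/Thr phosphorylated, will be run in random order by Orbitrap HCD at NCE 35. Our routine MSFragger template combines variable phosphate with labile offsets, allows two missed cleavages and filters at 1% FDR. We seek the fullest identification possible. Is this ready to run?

Colleague's review: One inherited setting assumes that a fragile group often stays put, under conditions that usually dislodge it. A search gains little from such candidates, and probably pays for their many arrangements through a more demanding score limit.

In your template that setting is variable phosphate, and NCE 35 is enough to dislodge most of it. Every resin is likely to be undercounted. I can't say whether the ranking would change, but the catalogue would be needlessly incomplete.

Revise the template to use labile offsets exclusively. At this energy that adds roughly 15% to label-free matches, whereas at NCE 25 it roughly ties with hybrid searching. Remove variable phosphate even for resins that favour multiply phosphorylated peptides, since summed offsets identify those sequences. In labile mode, list 0, 79.96633, 159.93266 and 239.89899 for S, T and Y. Set the fragment remainder to −18.01056, with delta mass localization and neutral loss removal both on. Then apply that same search to all three resins at 1% FDR.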